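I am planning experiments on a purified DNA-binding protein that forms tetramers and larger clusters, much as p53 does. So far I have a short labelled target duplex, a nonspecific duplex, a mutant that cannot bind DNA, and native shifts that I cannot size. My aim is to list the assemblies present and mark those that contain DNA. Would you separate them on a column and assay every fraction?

Try a single SDS gel of fixed binding reactions first, because large assemblies may overlap or rearrange on a column. You might expect detergent to strip away the probe, given how poorly glutaraldehyde reacts with duplexes. With human and mouse p53, however, labelled DNA remains at the tetramer and higher bands. Whether it is bonded or trapped is unknown, and other proteins need checking.

1. Give your two duplexes different infrared dyes, and incubate them with protein for 15 minutes at 25°C.
2. Crosslink for 20 minutes. Explore 0.01–0.5% fresh glutaraldehyde and keep a low effective concentration, such as the 0.025% that suits p53.
3. Add SDS loading buffer, leave the samples unheated, and run a 4–12% MOPS gel at 150 V and 4°C until the 50 kDa marker is three-quarters down.
4. Scan both dyes, stain the protein, and align the images.

Build your list from band positions, and mark DNA carriers by their fluorescence. Those positions should lack dye in unfixed, probe-only, protein-only and mutant lanes. Assess specificity from competition and the upper bands, and confirm the complexes on native gels. These intensities will not give you binding constants.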